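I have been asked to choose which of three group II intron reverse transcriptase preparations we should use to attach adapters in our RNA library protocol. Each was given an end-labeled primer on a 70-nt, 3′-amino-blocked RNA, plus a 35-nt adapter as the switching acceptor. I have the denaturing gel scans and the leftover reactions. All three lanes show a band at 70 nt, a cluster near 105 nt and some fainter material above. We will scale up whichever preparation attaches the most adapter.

My first thought is to rank the 105-nt clusters, but length does not tell me what was copied. The enzyme can jump onto another starting RNA, internally or at its end, despite the amino block. Free primer may also start directly at template ends. The brightest lane could belong to the preparation that makes the most adapterless cDNA.

So the choice waits for sequencing. I will rerun the samples beside no-adapter and primer-plus-adapter controls, cut out every longer region, and amplify without relying on adapter sequence.

For each region I need its intensity I, the fraction c of reads starting with a properly primed, complete copy of the RNA, and the fraction a of all reads in which that copy continues into adapter. U is the 70-nt signal, including non-templated additions. I will rank on 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting is unvalidated and amplification can skew it, so I will treat close scores as ties. The scans alone give me three upper bounds, which need not fall in the true order.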